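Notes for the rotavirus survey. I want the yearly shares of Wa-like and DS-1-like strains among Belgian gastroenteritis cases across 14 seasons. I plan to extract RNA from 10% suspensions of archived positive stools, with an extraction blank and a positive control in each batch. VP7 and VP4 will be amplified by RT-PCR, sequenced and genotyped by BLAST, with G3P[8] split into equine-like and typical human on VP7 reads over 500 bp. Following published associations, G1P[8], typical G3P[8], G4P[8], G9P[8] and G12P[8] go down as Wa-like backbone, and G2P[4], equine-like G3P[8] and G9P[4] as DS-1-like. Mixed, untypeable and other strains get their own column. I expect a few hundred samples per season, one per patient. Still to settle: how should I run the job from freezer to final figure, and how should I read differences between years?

Rotavirus has eleven segments, and typing VP7 and VP4 reads two of them. Segments can reassort, but successful human strains mostly keep a Wa-like or DS-1-like set together, so the outer genes predict the backbone well. The main exception, equine-like G3P[8], is already separated by its VP7 sequence, and G9P[4] is usually DS-1-like even when an individual segment differs. Stray reassortants should move shares by only a few points, too little to create a large swing. The assignments can stand, labelled as inferred backbones.

At the bench, mix seasons across batches, thaw stools once, clarify the suspensions and extract. Heat-denature the double-stranded RNA before reverse transcription, and keep PCR setup apart from products. Repeat any batch with a positive blank or failed positive control, and retry failed samples once. Trim reads, check for double peaks, and BLAST against a fixed reference set containing both G3 lineages. G3 reads too short to split count as untypeable.

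For each season, divide the Wa-like, DS-1-like and remaining counts by all samples tested. Plot stacked bars with sample numbers above them, and tabulate genotypes and 95% confidence intervals.

With 300 samples, each share is good to roughly ±6 percentage points, so differences between seasons below about 8 points may be sampling noise. Larger swings, especially sustained ones, indicate a change in the strains causing sampled cases. These are proportions, so a rising share need not mean more infections.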